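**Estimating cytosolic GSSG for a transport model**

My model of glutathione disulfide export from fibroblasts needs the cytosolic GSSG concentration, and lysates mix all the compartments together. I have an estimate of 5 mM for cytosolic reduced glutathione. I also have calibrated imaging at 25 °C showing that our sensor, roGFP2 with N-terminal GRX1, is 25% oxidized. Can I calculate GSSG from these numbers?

**Best answer:** Settle the midpoint of your actual fusion first, because GSSG depends on it exponentially. Use about −290 mV. It is tempting to take −280 mV from free roGFP2 on the grounds that GRX1 merely catalyzes the exchange, but joining the two proteins can also change how stable the sensor's disulfide is. That 10 mV would roughly double your GSSG estimate.

Start with the potential referred to pH 7:

E = −290 + 12.85 ln(0.25/0.75) ≈ −304 mV

Next, take −240 mV as glutathione's standard potential and use molar concentrations:

[GSSG] = [GSH]² × exp[(E + 240)/12.85]

With 0.005 M GSH, you get about 170 nM, compared with about 370 nM from the borrowed midpoint. The usual pH correction applies to both couples and cancels here. If export is proportional to GSSG, the twofold error would carry straight into your predicted flux.

The evidence behind the fusion's value is still slim. To verify it, titrate your construct and free roGFP2 in parallel in degassed reduced/oxidized DTT at pH 7.0, allowing 2–3 hours for equilibration. Until then, vary the midpoint by several millivolts in your model and report the resulting range.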